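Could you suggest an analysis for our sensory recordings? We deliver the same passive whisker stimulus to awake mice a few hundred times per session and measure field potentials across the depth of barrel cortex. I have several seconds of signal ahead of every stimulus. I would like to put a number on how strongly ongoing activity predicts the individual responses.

Use one electrode near layer 4, and spend your effort fitting the frequency band that defines cortical synchronization. Extra electrodes seldom help, whereas the usual 1–5 Hz band, borrowed from anesthetized animals, can cost about a third of your explained variance.

For each session, lock away 30% of trials. Your targets are two principal component weights describing the first 25 ms of response, relative to onset voltage.

Build two predictors from strictly prestimulus signal. One is mean voltage in the final 10 ms minus the mean 1000–200 ms before onset. The other is the fraction of 1–50 Hz power falling inside a candidate band during the preceding two seconds. Vary its bottom edge upward from 1 Hz and its top from 5 through at least 40 Hz.

Linear regression is a reasonable starting model. Let five-fold cross-validation on training trials pick the band, then report its test variance explained beside that for 1–5 Hz. Support is still limited, so verify that the improvement tops two resampling standard errors and that shuffled trials predict nothing.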